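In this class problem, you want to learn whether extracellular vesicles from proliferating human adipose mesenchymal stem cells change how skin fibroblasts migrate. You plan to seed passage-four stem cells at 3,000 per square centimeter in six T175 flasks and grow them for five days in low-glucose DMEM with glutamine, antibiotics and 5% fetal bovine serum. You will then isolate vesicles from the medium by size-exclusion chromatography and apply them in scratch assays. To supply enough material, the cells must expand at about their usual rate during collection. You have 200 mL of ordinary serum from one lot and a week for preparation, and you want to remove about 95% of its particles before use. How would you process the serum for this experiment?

What must I remove, and what must stay? Serum particles include lipoproteins and aggregates as well as vesicles, while sparsely seeded cells need serum proteins and growth factors for five days of expansion.

Would the customary overnight ultracentrifugation do? It pellets many vesicles, but lipoproteins sediment poorly or float, so I doubt it would remove 95% of particles.

What about a 100 kDa ultrafilter? It should meet the particle target, but what reaches the filtrate? Many growth factors travel on larger carriers, and the protein layer building on the membrane retains even much of the albumin. With only 5% serum, I would risk cells that survive but barely divide.

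Can I clear particles while keeping those proteins? Modest concentrations of polyethylene glycol (PEG) precipitate vesicles and larger lipoproteins while leaving most albumin dissolved, which fits both requirements better.

Where does the leftover polymer go? It follows the serum into culture, where 5% PEG becomes about 5% × 0.05 = 0.25%. That is probably tolerable and well below the usual level for precipitating vesicles. Size exclusion should then separate most free polymer from the material given to fibroblasts.

Is there enough serum? Six flasks at 30 mL need 6 × 30 × 0.05 = 9 mL per fill, leaving plenty.

I would therefore use PEG precipitation. I would mix 90 mL serum with 10 mL sterile 50% PEG 6000, giving 50% × 10/100 = 5%, hold it overnight at 4 °C, and spin at 10,000 g for 30 minutes. I would filter the supernatant at 0.22 µm and allow for its dilution when making medium.

My two precautions would be to count particles before and after treatment and to use the remaining week for a five-day growth comparison against untreated serum. I expect near-normal expansion with moderate confidence, and am less sure of reaching the full 95%.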